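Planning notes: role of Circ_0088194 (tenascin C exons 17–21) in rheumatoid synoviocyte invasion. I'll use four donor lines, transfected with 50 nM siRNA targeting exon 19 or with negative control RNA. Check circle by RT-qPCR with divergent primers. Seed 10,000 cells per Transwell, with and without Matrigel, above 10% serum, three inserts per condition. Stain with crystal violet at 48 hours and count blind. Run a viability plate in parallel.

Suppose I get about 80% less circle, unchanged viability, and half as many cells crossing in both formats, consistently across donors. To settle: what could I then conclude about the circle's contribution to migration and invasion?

Exon 19 is also present in linear tenascin C transcripts that include it, so this siRNA should cut those too. Divergent primers would miss that loss. Tenascin C protein itself promotes cell motility, so its depletion could explain the whole effect, in every donor and with normal viability. Equal halving with and without Matrigel also suggests reduced migration, with no separate invasion defect.

I need two siRNAs spanning the exon 21–17 back-splice junction, confirmation that linear mRNA and protein stay unchanged, and ideally rescue with an siRNA-resistant circle. As planned, I could conclude that the exon 19 siRNA reduces cell crossing, but could not attribute that to the circle.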